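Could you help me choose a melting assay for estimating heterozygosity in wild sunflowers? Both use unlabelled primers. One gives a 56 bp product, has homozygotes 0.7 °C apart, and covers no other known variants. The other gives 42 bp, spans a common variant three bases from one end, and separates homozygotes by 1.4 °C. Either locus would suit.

In the second, a primer's 5' end sits on sequence that differs between chromosomes. Any step that recovers sequences unequally can manufacture an absence. Bacterial genomes of extreme GC content can lose whole gene clusters in assemblies built from short reads, possibly through library bias. You could lose an allele, and underestimate heterozygosity.

Take the first. Not every 5' mismatch matters, but one can drag a heterozygote's curve toward the perfectly matched allele's homozygote, probably because the other chromosome starts amplifying late. Try your assay on two dozen varied plants. Should several heterozygote shapes recur, sequence across both primer sites from outside, and switch markers if either varies.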